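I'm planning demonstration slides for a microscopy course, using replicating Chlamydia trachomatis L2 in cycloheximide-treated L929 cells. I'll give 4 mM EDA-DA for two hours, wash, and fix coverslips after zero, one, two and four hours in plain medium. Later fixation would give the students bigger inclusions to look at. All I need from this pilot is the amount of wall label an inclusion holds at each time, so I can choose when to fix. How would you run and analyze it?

Your ordinary chase is the right experiment. This design causes trouble when someone takes steady fluorescence to mean that the original peptidoglycan has survived. Reusable EDA-DA remains after washing in these cultures, so a question about stability calls for parallel chases with and without an MreB inhibitor.

You only need the amount of label present at fixation. Probe incorporated after the wash is just as visible to your students as probe incorporated during the pulse, and both belong in your measurement. Inhibiting MreB would erase the rings you want to show.

Keep your four time points and include an infected coverslip without probe for background. Click-stain everything together, then image whole inclusions at identical settings without saturating the detector. Subtract background and sum the signal within each inclusion. Use that total to judge retention, since growth lowers mean intensity even when the amount of label is unchanged.

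Plot the totals as net wall label per inclusion, and choose the latest time that retains enough to see clearly on the classroom microscopes.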